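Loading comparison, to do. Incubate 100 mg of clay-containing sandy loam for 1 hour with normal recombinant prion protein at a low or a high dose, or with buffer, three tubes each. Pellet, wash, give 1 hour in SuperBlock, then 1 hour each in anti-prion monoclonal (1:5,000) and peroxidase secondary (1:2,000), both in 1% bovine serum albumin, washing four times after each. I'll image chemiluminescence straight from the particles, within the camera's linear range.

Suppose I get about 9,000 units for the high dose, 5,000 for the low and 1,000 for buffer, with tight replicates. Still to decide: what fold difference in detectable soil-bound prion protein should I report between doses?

My camera responds to light from luminol oxidation that escapes the particles, so I need to ask how much of that light depends on prion protein. With none present, I would expect what the buffer tubes show, about 1,000 units.

Could the antibodies be sticking directly to the soil? Clay adsorbs proteins well, and blocking may be incomplete. Iron and manganese minerals might also produce some light without peroxidase. But the buffer tubes contain the same soil and receive the same blocker, antibodies and substrate, so both contributions are already in that 1,000. To explain the dose difference, nonspecific signal would have to rise by thousands of units on adding prion protein, and I see no good reason for that after SuperBlock and albumin. More plausibly, the protein occupies a few sticky sites and lowers the background slightly. Even if it abolished the background at both doses, my ratio would only move from 2.0 to 1.8.

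Could the soil be hiding signal? It will absorb some light, and some adsorbed molecules will have their epitopes buried. With 100 mg of the same soil in every tube, those losses should be roughly proportional and cancel in a ratio. Crowding or local substrate depletion could compress the high reading even within the camera's linear range, but nothing here points to that. I would need a loading curve to claim total bound mass, whereas my question concerns only what is detectable.

I therefore subtract the buffer signal, leaving 8,000 units for the high dose and 4,000 for the low. I'll report about 2.0-fold more detectable soil-bound prion protein at the high dose, described as background-corrected immunoreactive signal. The raw ratio of 1.8 understates it because both readings include the background.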